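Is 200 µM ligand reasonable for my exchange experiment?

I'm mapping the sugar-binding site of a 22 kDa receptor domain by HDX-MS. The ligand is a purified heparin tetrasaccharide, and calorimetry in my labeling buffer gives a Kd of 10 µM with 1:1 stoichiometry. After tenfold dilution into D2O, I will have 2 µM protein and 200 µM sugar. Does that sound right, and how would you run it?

Yes, go ahead with those concentrations.

Heparin needs special handling when its chains are long enough to carry several proteins at once. Then even equimolar amounts can protect the whole protein and wreck the digest, so you would begin around five proteins per chain and titrate, watching the earliest time point. Labs report mixed success with that, and anyone using long chains should test it on their own system.

You have a tetrasaccharide that binds one protein. It offers no long scaffold for crowding, and making it limiting would just shrink your signal. Use the normal procedure:

1. Calculate occupancy during labeling. With ligand far above protein, the bound fraction is approximately L/(Kd + L). Yours is 200/210, or about 95%.

2. Equilibrate 20 µM protein with 200 µM sugar. Prepare an otherwise identical tube without sugar.

3. Include 200 µM sugar in the D2O buffer for the bound sample. Otherwise, dilution would drop it to 20 µM and leave roughly a third of your protein free.

4. Label both states over your usual range, such as 15 seconds, 1 minute, 10 minutes and 1 hour, in triplicate. Match pH, temperature and salt, since they affect exchange or affinity.

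5. Quench cold at about pH 2.5, then digest and separate every sample with the same timing so that back-exchange is comparable.

6. Check that both states give similar coverage and interpretable isotope envelopes. Subtract free uptake from bound uptake for each shared peptide, and keep differences that clearly exceed replicate scatter.

7. Place the protected peptides on a structure or model. A cluster on a positively charged surface is a good candidate, although binding can also stabilize distant segments. Mutate the likely contacts and repeat the calorimetry to confirm them.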